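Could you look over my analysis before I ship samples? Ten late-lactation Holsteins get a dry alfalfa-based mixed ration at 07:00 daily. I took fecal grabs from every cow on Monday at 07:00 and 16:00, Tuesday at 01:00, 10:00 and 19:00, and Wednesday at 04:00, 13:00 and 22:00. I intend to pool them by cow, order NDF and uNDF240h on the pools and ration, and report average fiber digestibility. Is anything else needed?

Your plan is sound. The thing I check with once-daily morning feeding is whether the grabs cluster in one part of the day. Fecal uNDF240h, and the digestibility derived from it, tend to dip during the first four hours after delivery and crest around hour 12. Someone limited to one or two daily grabs should therefore aim for hour 8, or average hours 12 and 24.

Counted from the latest feeding and put in order, your collections fall at hours 0, 3, 6, 9, 12, 15, 18 and 21. They span the day evenly, so no part of the cycle is favored. Go ahead as intended:

1. Dry and grind the grabs, then blend equal dry weights of all eight for each cow.
2. Have the ten pools and the ration analyzed, with results expressed on a dry matter basis.
3. Calculate each cow's percentage as 100 × [1 − (ration uNDF240h / fecal uNDF240h) × (fecal NDF / ration NDF)].
4. Report the mean and the variation among cows.

You need no further collections or timing adjustment.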